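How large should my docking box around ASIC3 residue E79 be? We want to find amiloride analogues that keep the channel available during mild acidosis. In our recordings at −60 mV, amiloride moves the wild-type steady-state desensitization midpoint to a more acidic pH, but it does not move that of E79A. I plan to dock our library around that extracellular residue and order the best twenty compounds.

Hold off on choosing the box. E79A substantially alters desensitization by itself, so the lost response may reflect damaged gating rather than lost binding. Compare your drug-free curves first. Then measure the wild-type midpoint shift, block and decay rate separately at −60 and +50 mV. Expect depolarization to weaken block and nearly eliminate the shift while sparing the slowed decay. That pattern implicates the pore in the very effect you want, although it does not prove a site. If you see it, include the outer pore in your docking before ordering anything.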